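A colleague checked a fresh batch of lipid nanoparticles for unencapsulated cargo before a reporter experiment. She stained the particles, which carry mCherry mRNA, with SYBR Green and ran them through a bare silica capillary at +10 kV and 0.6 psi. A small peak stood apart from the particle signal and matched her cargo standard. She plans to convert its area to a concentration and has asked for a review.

Go ahead and quantify that peak against matrix-matched mRNA standards, correcting for dilution and keeping the present run conditions. The overlap to worry about arises with plasmid cargo, because free DNA and stained particles migrate together under normal polarity with pressure. That case calls for suppressed electroosmotic flow and about −10 kV. These particles contain mRNA, which resolves under the settings she used, as her separate peak indicates. Reversing the polarity would sacrifice detail in the particle profile without solving any problem. Her routine approach is sound.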